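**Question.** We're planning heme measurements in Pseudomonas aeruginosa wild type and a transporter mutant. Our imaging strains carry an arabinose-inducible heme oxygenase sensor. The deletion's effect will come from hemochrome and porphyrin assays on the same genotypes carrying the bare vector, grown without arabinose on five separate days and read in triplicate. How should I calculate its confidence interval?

**Best answer.** With a target-consuming sensor in the project, first check which cells supply the number, because replication cannot remove a disturbance common to them all. Uninduced sensor strains still make some oxygenase, which may explain why a mutant can look heme-deficient with the construct and heme-rich without it.

That requires the sensor genes to be in the assayed cells. Yours contain only the vector, so their ratio does estimate the deletion's effect.

Analyse each assay as usual. Average the triplicates, normalize to biomass, and take each day's log mutant-to-wild-type ratio. Calculate a t interval from those five values, with four degrees of freedom, and back-transform it.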